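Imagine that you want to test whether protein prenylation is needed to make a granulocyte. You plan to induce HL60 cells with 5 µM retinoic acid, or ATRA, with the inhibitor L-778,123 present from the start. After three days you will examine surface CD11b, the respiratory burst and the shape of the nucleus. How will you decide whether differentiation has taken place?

A cell can transcribe a lineage's genes without showing that lineage's outward features. HL60 cells do exactly this in ATRA and continuous L-778,123. Surface CD11b is low, the burst is weak and segmented nuclei are nearly absent, yet granulocytic messages are strongly induced. All three assays agree, and all three miss the program.

So you make two additions. First, on Day 3, measure ITGAM, ITGB2 and JAML by RT-qPCR, alongside cells given nothing, the drug alone, or ATRA with vehicle. That tells you the genes are on, though it does not tell you that the cells are mature.

Second, give ATRA and the drug for only the opening 24 hours, wash both away, and compare on Day 3 with cells given an equally brief dose of ATRA alone. Now surface markers and a functional burst emerge. The nuclei still lack lobes, because the drug disrupts an early remodeling step that can be uncoupled from differentiation.

Treat nuclear shape as its own phenotype, then, and do both experiments before you write the word "block".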